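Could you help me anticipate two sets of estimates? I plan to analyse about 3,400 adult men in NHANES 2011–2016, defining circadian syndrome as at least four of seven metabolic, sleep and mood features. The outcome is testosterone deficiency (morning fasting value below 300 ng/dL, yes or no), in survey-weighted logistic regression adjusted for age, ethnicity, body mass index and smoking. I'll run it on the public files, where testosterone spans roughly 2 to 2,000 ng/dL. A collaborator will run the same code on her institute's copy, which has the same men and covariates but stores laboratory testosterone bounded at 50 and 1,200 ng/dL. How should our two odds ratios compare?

I start by asking where testosterone enters the model, and it enters only through whether a man falls below 300 ng/dL. A value of 2 stored as 50 is still deficient, and a value of 2,000 stored as 1,200 is still not deficient. Since the cutoff lies between the bounds, nobody changes category. Pulling in the tails could affect a mean or a linear regression slope, but this logistic model never sees those magnitudes.

I do wonder whether bounding could mean that extreme values were dropped or set to missing, which would alter the sample. However, her copy holds the same men with their values bounded, so I see no reason to expect that. Testosterone also plays no part in the syndrome definition, covariates or survey weights, leaving no other route into the estimate.

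I therefore expect your two odds ratios to be identical, along with their standard errors, confidence intervals and p-values, apart from any trivial numerical rounding. The same code is receiving the same outcomes, predictors and survey design. If the results visibly differ, I would look for a file version, filtering or software difference, because those bounds cannot cause it.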